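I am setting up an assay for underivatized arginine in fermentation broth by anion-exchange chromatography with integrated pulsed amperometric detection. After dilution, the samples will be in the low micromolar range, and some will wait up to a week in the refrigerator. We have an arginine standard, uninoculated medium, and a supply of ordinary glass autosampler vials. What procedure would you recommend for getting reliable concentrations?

Settle the vials first. Although you might expect glass to adsorb arginine, the net error tends to be upward. Arginine is barely retained, and unwashed glass gives an overlapping peak that grows during storage, which fresh standards cannot cancel.

1. Put samples, standards, and blanks in polypropylene. A slight, stable negative signal at arginine's position is possible.
2. If you must use glass, soak it in detergent for 12 hours, rinse thoroughly with pure water, and dry at 80 °C. This clears fresh blanks, but it is unproven for storage.
3. Inject pure water from each vial type, both fresh and after your longest holding time, and convert the peak to apparent arginine, b. For unwashed glass, expect around half a µmol/L initially and 2 to 3 µmol/L after a cold week. The evidence is sparse and the substance unknown, so rely on your own blanks.
4. Estimate the bias as 100 × b/C percent, where C is the true in-vial concentration. Keeping it below 5% requires C above 20b. If b were 2 µmol/L, you would need more than 40 µmol/L.
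5. Dilute into a verified range, such as 1.5–30 µmol/L with a quadratic fit. Rerun standards regularly, because electrode response declines within days.
6. Analyze uninoculated medium alone and spiked at three levels, aiming for 90–110% recovery. Matching retention times and tight replicates do not exclude co-elution.
7. Check any medium peak by an independent separation. Lysogeny broth contains real arginine, whereas corn steep liquor can give a large false peak. Do not subtract that as a constant, since cells appear to consume the interferent.

For that check, or for complex media generally, use reversed-phase chromatography with a gradient of 0.4% heptafluorobutyric acid and acetonitrile and charged aerosol detection. It avoids the vial bias, but quantifies down to only about 10 µmol/L, compared with 0.3 µmol/L for your method.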